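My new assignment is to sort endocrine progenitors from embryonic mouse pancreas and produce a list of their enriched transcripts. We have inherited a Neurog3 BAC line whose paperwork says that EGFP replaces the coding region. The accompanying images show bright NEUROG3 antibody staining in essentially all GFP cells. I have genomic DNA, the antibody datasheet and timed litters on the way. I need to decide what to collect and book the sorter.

The transcript list will describe whichever cells are green, and my only evidence of their identity is that stain. A nominal replacement can leave a short native fragment fused to EGFP. If the antibody binds it, green cells stain whether or not they make NEUROG3, and I could sequence the wrong population. I do not know how common this is, so I will test our line before booking.

1. I will examine single confocal planes from transgenic and wild-type littermates. NEUROG3 should be nuclear, so staining that fills the cytoplasm along with GFP is suspicious. I will also use higher gain, because overlooking dim native cells would exaggerate how many progenitors I capture.

2. I will amplify the genomic junction with primers in the 5′ untranslated region and EGFP, sequence it, and check its translation against the immunogen. A couple of dozen residues can be enough.

3. If I find a fusion, I will express it in cells lacking NEUROG3 and stain them. Plain EGFP and a sample without anti-GFP will control for bleed-through and secondary cross-reactivity.

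4. If it is recognized, I will set the old overlap aside. I will stain for an independent marker, such as NKX2-2, alongside NEUROG3 in wild types and alongside GFP in age-matched transgenics.

5. For each group, I will divide double positives by all NEUROG3 or GFP cells to get composition, and by all marker cells to get coverage. I will compare both at peak NEUROG3 expression and during its decline.

Agreement would support sorting at those ages, although a claim about individual cells would need something like a probe against RNA absent from the transgene transcript. Disagreement would mean I cannot call this a progenitor list. If the reporter lacks the epitopes and staining looks like wild type, the original validation stands.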